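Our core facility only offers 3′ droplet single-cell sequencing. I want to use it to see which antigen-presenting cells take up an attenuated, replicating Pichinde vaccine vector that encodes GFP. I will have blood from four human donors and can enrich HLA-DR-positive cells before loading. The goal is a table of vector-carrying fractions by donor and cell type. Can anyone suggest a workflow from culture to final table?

Add the four viral genes and GFP to your human reference, and align every sample to it. A host-only reference leaves vector reads uncounted, however well they were captured.

You may hear that you need custom primers because Pichinde RNA has no poly(A) tail. Yet standard oligo-dT priming detects it with GEM-X 5′ chemistry. In enriched human blood cells, at the dose and time below, that chemistry finds it in about a third of monocytes, a tenth to a third of dendritic cells, and about 1% or fewer of lymphocytes, varying widely by donor. Those expectations need checking with a 3′ kit, so make your first donor a pilot.

1. Prepare exposed and mock cultures. Use a multiplicity of infection of 1, replace the medium after 5–6 hours, and harvest at 24 hours.
2. Enrich as planned, and reserve an aliquot for GFP flow cytometry with lineage markers. Expect only dozens of each rare dendritic subset among roughly 3,000 sequenced cells.
3. Run the kit with its supplied primer, aiming for at least 30,000 reads per cell.
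4. After alignment, call a cell positive if any vector gene is detected. Divide positives by total cells for each donor and cell type.
5. Confirm that the mock is negative. It cannot show free-floating viral RNA, so inspect empty droplets and lymphocytes from the exposed culture too. Try a higher threshold if background is appreciable.
6. Compare each fraction with flow. If sequencing finds far fewer positives, try more depth and then custom primers, which might detect more. If it finds far more, try raising the threshold.

Label your table as cells containing vector RNA. Positives may hold engulfed particles or abortive infections, and negatives may include missed infections. Book the pilot with the stock kit, and let its agreement with flow decide the protocol for the other three donors.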